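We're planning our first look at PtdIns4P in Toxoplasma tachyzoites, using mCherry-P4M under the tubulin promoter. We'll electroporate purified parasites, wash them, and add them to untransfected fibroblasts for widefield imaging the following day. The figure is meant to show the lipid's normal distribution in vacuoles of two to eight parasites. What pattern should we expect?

People often worry about signal from the host Golgi, but your fibroblasts won't express the probe.

I would think instead about filling a living cell with something that clings to one of its working parts. What you add for observation can alter the process observed, even in healthy-looking specimens. Zebrafish embryos immobilised with tricaine during mild warming lose their hspb11 reporter response, probably because the anaesthetic stops the muscle activity behind it.

Your added agent is P4M, and the vulnerable process is granule maturation. The fish lose a signal, whereas these parasites are known to gain a structure, so your figure would overstate an apical pool at the Golgi's expense.

Expect one bright apical spot in over half of expressing vacuoles, along with normal growth. Although it looks like the Golgi, it is usually a probe-induced cluster of undersized vesicles carrying dense granule cargo, probably formed because P4M sequesters the lipid. For the figure, use GOLPH3 or dim expressers, which should show a stack beside the nucleus and fine apical puncta. Stain GRA3 in these and in probe-free parasites, and keep to the fluorescence range where the granules are equally dispersed.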